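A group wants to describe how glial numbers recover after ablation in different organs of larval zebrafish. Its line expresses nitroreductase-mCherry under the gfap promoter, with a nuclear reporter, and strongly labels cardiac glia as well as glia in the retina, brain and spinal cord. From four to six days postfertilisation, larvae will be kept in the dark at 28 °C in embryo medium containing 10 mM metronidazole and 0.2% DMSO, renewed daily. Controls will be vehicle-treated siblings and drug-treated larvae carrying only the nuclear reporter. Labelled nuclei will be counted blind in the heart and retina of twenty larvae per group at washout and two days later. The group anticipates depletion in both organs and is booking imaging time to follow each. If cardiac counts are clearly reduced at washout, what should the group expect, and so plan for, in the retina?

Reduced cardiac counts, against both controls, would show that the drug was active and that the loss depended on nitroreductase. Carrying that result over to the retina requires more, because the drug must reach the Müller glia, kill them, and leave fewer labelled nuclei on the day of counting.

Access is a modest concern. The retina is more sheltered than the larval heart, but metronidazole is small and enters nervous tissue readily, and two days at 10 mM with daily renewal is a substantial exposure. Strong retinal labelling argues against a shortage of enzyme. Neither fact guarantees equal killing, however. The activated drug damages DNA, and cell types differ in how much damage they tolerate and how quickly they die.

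Are such differences likely to leave the retina untouched? They might after a brief or marginal dose, but these larvae are immersed continuously for 48 hours. Strongly expressing retinal glia will keep generating the toxic product inside themselves throughout, and any replacements that switch on the transgene will meet the same drug. Differences in tolerance are therefore more likely to alter the depth and timing of the loss than to prevent it.

The design already accommodates that variation. Each organ is counted blind in twenty larvae per group, vehicle siblings show normal growth, and the drug-treated larvae without nitroreductase show any toxicity unrelated to ablation. Retinal recovery can thus be judged from the retina's own deficit at washout, without assuming that it matches the cardiac percentage.

The group should expect a reduction in retinal glia alongside the cardiac one and keep its imaging bookings for both organs at both time points. The direction is well supported, while the extent of the loss and the speed of recovery are for the experiment to measure.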